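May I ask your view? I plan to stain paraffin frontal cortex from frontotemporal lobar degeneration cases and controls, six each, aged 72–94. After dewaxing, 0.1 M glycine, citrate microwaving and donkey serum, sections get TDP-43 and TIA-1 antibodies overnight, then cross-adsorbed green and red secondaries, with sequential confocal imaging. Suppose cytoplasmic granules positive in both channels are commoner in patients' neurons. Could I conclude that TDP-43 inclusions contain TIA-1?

The comparison assumes that anything fluorescing in both channels, other than the two antibodies, is equally common in patients and controls. At ages 72 to 94, cortical neurons contain abundant lipofuscin, which forms cytoplasmic granules, survives paraffin processing and emits broadly in green and red. It can be as bright as immunolabelling and looks just like the objects being counted.

The planned precautions do not remove it. Glycine quenches residual aldehydes, serum and cross-adsorption limit unwanted antibody binding, and sequential imaging limits bleed-through. Lipofuscin is excited by each laser separately, so it still appears perfectly co-localised.

Nor can the controls be relied upon to cancel it. Even at matched ages, degenerating neurons may differ in lysosomal function, pigment load and size, and different neuronal populations survive. With pigment present in so many neurons and true inclusions in a minority, a modest difference could account for the entire excess.

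The result would therefore not show that TDP-43 inclusions contain TIA-1, because the granules could readily be lipofuscin. Sections should be treated with Sudan Black B or a comparable quencher, or the pigment separated spectrally. Adjacent sections without primary antibodies, from both patients and controls, should confirm its removal at identical settings, and an unused channel can flag residual pigment. Inclusions should then be identified independently, by morphology and phosphorylated TDP-43 or loss of nuclear TDP-43. Only TIA-1 signal that persists within those inclusions, and disappears when its primary antibody is omitted, would support the conclusion.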